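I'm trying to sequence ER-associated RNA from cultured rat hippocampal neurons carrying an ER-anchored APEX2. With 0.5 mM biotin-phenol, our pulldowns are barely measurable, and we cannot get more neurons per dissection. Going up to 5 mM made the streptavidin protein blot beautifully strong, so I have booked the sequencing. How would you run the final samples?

You chose the condition from a protein blot, which hides the off-target RNA that 5 mM biotin-phenol captures. Keep the concentration, since 0.5 mM limits yield, but change to biotin-aniline, which stays specific and is barely toxic alone. Load it at 5 mM for 30 minutes at 37°C, give 1 mM peroxide for 10 seconds, quench and extract immediately. The evidence comes from HEK293T cells, so first compare 0.5 and 5 mM in your neurons by RT-qPCR. Proceed if secretory mRNA recovery climbs while its ratio to a nuclear transcript's recovery holds.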